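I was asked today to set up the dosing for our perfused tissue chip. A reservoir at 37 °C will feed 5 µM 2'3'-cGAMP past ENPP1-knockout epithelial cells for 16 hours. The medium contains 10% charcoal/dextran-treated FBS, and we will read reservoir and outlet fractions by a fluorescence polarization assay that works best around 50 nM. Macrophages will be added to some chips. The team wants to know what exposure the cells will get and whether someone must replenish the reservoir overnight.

What in this circuit could actually hydrolyze the dose? The knockout epithelium should not. I would normally blame the serum and schedule fresh feeds, but ours is charcoal-treated, and such serum can lack the ENPP1 activity of normal FBS. Knowing that charcoal mainly takes out small lipophilic compounds does not tell me that this enzyme still works.

My forecast, then, is a reservoir still near 5 µM by morning, with no replenishment. Adding extra to offset imagined decay would simply overdose the chips. I will also skip a protective inhibitor, which would conceal any ENPP1 contributed by macrophages.

For the reader, 5,000 nM divided by 50 nM gives a hundredfold dilution for reservoir samples and epithelium-only outflow. Macrophage outflow gets a tenfold dilution as well. I will flush out the seeding medium and run an unseeded chip, then calculate cellular loss as one minus the ratio of seeded to unseeded recovery.

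This behavior is not established for every stripping process. Before committing, I will warm spiked medium for 16 hours and compare it with a starting aliquot.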